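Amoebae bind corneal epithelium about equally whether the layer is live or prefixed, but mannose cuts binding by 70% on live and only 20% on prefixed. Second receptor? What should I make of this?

My first bet is a fixation artefact. Equal totals can hide a loss of mannose-dependent binding offset by nonspecific sticking, so this doesn't yet establish a second receptor.

1. Assuming you used an aldehyde, quench with 100 mM glycine for 15 minutes and block with 1% BSA. If mannose inhibition returns towards 70%, stickiness explains it.
2. If it doesn't, try lighter fixation, such as 1% paraformaldehyde for 10 minutes, and check that the amoebae aren't sitting in gaps.
3. Run a mannose series from 10 to 100 mM on both layers, with matched galactose controls, and compare absolute counts.

A resistant plateau on live cells, above background, would be better grounds for pursuing another receptor. Meanwhile, base your conclusions on the live layers.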